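When does a label stop telling you what you're looking at? Microbiologists type Listeria by PCR, reading a band pattern as a serotype. But some strains have gained or lost marker genes while keeping their surface antigens, so they land in the 1/2b column, and repeating the PCR repeats the mistake.

Immunologists use a reporter mouse whose neutrophils glow more brightly than its monocytes. In an established Listeria infection of the spleen, the two glow much alike, and the old threshold mixes them up. Both rules have been carried beyond the cases that justified them.

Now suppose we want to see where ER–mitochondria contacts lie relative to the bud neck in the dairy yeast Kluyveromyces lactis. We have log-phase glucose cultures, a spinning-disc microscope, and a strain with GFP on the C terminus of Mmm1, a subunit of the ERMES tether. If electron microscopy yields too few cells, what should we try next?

You'll want to map the green dots. But then one signal decides identity in unfamiliar territory, and anything else giving that signal gets counted. The dot is our band pattern, and the contact is our serotype. Mmm1 is anchored in the ER, so it could gather with no mitochondrion nearby, putting false contacts on our map.

In Saccharomyces cerevisiae, about a quarter of cells with this tag have foci away from mitochondria and without partner subunits, although growth looks normal. Nobody knows why, and in our yeast it's only a suspicion. So tag Mdm12 or Mdm34 at its own locus in a second colour, add a mitochondrial matrix marker, and take whole-cell stacks. Measure how many Mmm1 dots stand alone, and map only foci that contain the partner and adjoin a mitochondrion.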